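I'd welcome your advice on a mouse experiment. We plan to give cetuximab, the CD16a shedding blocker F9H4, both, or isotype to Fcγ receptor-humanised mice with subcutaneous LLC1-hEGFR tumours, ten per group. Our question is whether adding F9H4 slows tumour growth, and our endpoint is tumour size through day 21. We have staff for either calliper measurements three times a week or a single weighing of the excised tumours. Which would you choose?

I would choose the callipers. Repeated measurements show when the groups diverge and retain information from mice that reach a humane endpoint early. A final weight gives you only one time point.

The known trouble with this combination arises when someone judges the blocker by CD16a staining in the tumour. CD16a falls on NK cells and macrophages there, even though it is rescued on blood NK cells and growth is inhibited. Your endpoint is size, which measures efficacy directly, so that misreading cannot enter your analysis. You don't need blood staining to answer your question.

Randomise the mice, and have someone unaware of treatment measure length and width. Estimate volume as length multiplied by width squared, divided by two, taking width as the shorter dimension. Compare the growth curves with a method that accounts for repeated measurements in each mouse. Make the combination against cetuximab alone your main comparison, since it isolates what F9H4 adds.

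Go ahead with all four groups and calliper readings three times a week.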